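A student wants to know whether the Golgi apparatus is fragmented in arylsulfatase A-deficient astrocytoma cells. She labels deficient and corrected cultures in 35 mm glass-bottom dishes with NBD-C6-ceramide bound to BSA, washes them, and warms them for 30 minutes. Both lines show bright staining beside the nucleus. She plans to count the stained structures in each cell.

1. When does albumin fall short as a lipid carrier?

It delivers negatively charged sulfatide relatively poorly. Cationic FuGENE HD does better, probably by complexing that lipid as it does DNA.

2. Does that reasoning apply to her probe?

No. Ceramide is uncharged, whatever enzyme the cells lack, and BSA is its standard carrier.

3. How should she proceed?

She should keep BSA, image both lines with identical settings, and count the structures blind to genotype. Collecting exported products matters for measuring turnover, but her question concerns only Golgi shape.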